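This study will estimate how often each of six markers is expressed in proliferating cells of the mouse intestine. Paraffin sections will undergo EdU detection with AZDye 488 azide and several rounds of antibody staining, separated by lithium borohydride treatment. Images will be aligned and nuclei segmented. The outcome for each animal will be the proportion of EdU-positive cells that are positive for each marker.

Each image in a staining series records the newest stain, the tissue background, and whatever earlier fluorescence survived bleaching. In these sections, EdU clicked with AZDye 488 remains bright after two borohydride treatments. Attributing all later green intensity to a new antibody could therefore produce false co-expression in exactly the cells being counted.

The analysis will accept a green antibody measurement only if it was acquired before the click. Any marker requiring green will be imaged first and bleached with 1 mg/mL lithium borohydride for 15 minutes. The same fields will be imaged again to document loss of its signal before EdU is clicked. Sections with remaining antibody fluorescence will be bleached and inspected again.

Cycle order and channel will be stored with every image, so that this rule can be verified before scoring. For each marker, the number of double-positive cells will be divided by the number of EdU-positive cells in that animal. From the click onward, green will be used solely for EdU, and all remaining markers will be measured in other channels.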